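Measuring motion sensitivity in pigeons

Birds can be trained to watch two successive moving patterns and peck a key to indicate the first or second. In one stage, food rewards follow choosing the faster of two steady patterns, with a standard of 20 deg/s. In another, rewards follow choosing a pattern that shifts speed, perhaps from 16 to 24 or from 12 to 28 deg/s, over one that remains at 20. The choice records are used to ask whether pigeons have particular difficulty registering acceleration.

A quick calculation from the size of the shift could assign the birds a weakness they do not have. A pigeon already trained to choose faster motion can keep earning food by choosing whichever pattern ends faster. On a 16-to-24 trial, it compares 24 with 20, a Weber fraction of 0.20. Scoring the complete shift gives 0.40, or 0.50 when divided by the initial 16, for exactly the same ability.

Express every stimulus by how far its ending speed exceeds the standard: (ending speed − 20)/20. Fit a psychometric curve for each bird in each stage, and read thresholds at a common accuracy, such as 75%. Divide the shift-stage threshold by the steady-stage threshold and attach a confidence interval. An interval entirely above 1 suggests additional difficulty. A disadvantage seen only when the complete shift is scored does not establish one.

Matching thresholds would not prove that the birds compare endings, and evidence for that strategy is limited even in people. To check whether they register the shift itself, vary the two patterns' base speeds independently and widely, so that neither beginnings nor endings usefully predict reward.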